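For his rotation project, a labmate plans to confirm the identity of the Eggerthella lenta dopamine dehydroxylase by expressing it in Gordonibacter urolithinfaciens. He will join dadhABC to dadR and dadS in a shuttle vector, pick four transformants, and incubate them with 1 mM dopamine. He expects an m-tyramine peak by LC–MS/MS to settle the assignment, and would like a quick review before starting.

All four transformants will be inactive, although he has the right enzyme. It depends on accessory genes that G. urolithinfaciens cannot stand in for, and supplying its own set gives activity. Each of dadhD–H is essential in this host, including a hypothetical gene and a helicase-domain gene, so he must not prune the cluster by annotation.

He should redesign his primers to capture all of dadhA–I along with dadR and dadS, then compare m-tyramine production with that of the donor strain and an empty-vector control.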